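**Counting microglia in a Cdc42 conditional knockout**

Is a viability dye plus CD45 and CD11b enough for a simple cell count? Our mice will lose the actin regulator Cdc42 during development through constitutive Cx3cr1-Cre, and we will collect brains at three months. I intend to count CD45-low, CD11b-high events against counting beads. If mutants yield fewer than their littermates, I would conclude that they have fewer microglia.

**Best answer**

Run a small pilot before committing to that gate. In adult mice where the same driver deletes Arpc4, part of the actin-branching Arp2/3 complex, microglia remain CD45-low while separating into CD11b-high and distinctly CD11b-low groups. The conventional gate drops the second group. For Cdc42 this is only a possibility, but if it holds, you would mistake dimmer cells for missing cells. Deletions do differ: losing Mef2C raises both CD45 and CD11b.

Stain a few mutants, littermates and Cre-only controls in one session. Keep all live, single CD45-positive cells that lack CD3, CD19, Ly6C and Ly6G, without demanding the microglial markers P2RY12 or TMEM119. Examine CD11b from the bottom of the axis to the top, and compare CD45 brightness. A sample missing only the CD11b antibody is the first thing to try for placing background.

If a dim population appears only in mutants, count both populations and give their shares and marker intensities per mouse. If CD45 climbs, widen the gate and check the cells' identity. If neither happens and your original gate contains the mutant cells, use it for the study.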